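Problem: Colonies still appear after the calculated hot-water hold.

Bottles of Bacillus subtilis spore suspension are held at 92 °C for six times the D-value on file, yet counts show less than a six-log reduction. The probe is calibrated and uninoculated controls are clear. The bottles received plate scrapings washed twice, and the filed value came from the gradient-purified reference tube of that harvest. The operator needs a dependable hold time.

Spores from a single harvest die more slowly in wet heat when lightly washed than when purified, and plate growth widens the gap. The reference value therefore probably underestimates your hold. Equal core water, calcium dipicolinate and germination rates do not exclude this cause.

Check: Divide at least two independent harvests into twice-washed and purified portions. Equalize spore counts, cold storage and preheating. Sample each over time at 92 °C in the bottle liquid, and plot log10(survivors/starting count). This check matters because the effect is documented in only a few strains.

Remedy: Take the time at which the slowest relevant preparation reaches −6. Multiplying a D-value by six is valid only when the plot stays straight over that whole range. Add the bottles' heating lag and an allowance for batch variation. Confirm in the coldest bottle, loaded with enough of that preparation to reveal six logs.

Prevention: File every kill time with its growth and cleanup details, and redetermine it when these change. Do not count on breaking up clumps to remove the difference.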